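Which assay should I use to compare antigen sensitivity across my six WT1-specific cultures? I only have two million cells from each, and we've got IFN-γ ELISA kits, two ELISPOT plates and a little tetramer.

Use a peptide titration with your IFN-γ ELISA. It lets you run full curves on all six cultures and re-assay any supernatant that reads off scale, whereas two ELISPOT plates leave little room for repeats.

Assuming these are CD8 cultures, first stain about 100,000 cells from each with tetramer to find the specific fraction. Then set up duplicate round-bottom wells with eight tenfold dilutions from 10 µM to 1 pM, plus no-peptide and positive controls. At 50,000 cells per well, that takes a million per culture. Add 20,000 to 50,000 HLA-matched presenting cells (T2 for an A2 epitope), incubate overnight in 200 µL, and freeze the spare supernatant. Test all six together, ideally at least a week after their last stimulation and after a night without IL-2.

Compare EC50s, fitting each curve to its own plateau, since maximum output depends heavily on how many specific cells are present. Treat differences under about threefold cautiously. If the cultures are polyclonal, also record the lowest dose giving twice background, because a sensitive minority can add a low-dose tail while barely moving the EC50. Bigger responses alone lower that dose, so check that any tail remains when plotted as a percentage of maximum.

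If the cultures are below roughly 1% tetramer-positive, use ELISPOT for all six instead, as it handles rare responders better. Aim for 100 to 200 spots at the top dose.

Save the leftover cells to test your best cultures against HLA-matched, WT1-expressing tumor cells, because good peptide sensitivity doesn't guarantee recognition of processed antigen.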